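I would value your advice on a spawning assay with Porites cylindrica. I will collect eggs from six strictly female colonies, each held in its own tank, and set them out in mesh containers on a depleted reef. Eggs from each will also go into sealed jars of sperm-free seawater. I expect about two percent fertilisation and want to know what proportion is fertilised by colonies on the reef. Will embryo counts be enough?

Yes, counts will answer this. They can mislead when eggs are enclosed with their own colony's sperm. Bundles of the hermaphrodite Platygyra daedalea can self in mesh despite blank sealed controls, so a low rate there needs larval genotypes. Your donors are strictly female, and their eggs meet no self sperm.

Keep each female's eggs separate, and handle them in sperm-free water until deployment. Load containers and jars at the same time. Once cleavage is clear, score both at the same age, and divide the number of embryos by the total number of eggs and embryos examined. Count several hundred per container, since two percent of 500 is only ten embryos.

The jars check for stray sperm picked up during handling and for fragmenting eggs mistaken for embryos. If they are blank, use the field percentage as it stands. Otherwise, review your handling and subtract that background. Report the result as fertilisation by reef colonies, with a confidence interval that treats females as replicates, and go ahead without genotyping.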